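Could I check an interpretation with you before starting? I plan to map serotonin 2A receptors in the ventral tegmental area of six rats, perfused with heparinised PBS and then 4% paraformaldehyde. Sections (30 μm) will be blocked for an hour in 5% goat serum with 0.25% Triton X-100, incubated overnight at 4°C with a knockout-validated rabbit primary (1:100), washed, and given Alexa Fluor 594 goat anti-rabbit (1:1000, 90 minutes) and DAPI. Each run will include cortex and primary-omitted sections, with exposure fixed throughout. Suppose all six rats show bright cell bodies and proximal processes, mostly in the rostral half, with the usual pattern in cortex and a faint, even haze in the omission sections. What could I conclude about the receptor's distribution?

The first consideration is whether bright cell bodies could appear without receptor labelling. Aldehyde-fixed brain fluoresces, lipofuscin can make individual neurons glow in the red channel, and secondary antibodies can stick to tissue. All of these would also occur without the primary. To explain the result, they would have to produce similarly bright cells in omission sections of the same region at the same exposure. Those sections show only a faint, even haze, so these sources account for neither the cellular pattern nor its rostral concentration.

Omission does not test whether the primary binds another protein. That concern is addressed by the knockout validation, while the expected cortical pattern shows that the antibody behaves properly with this fixation and dilution. A cross-reacting protein abundant in rostral tegmental cells, yet missed during validation, is possible, but nothing here points to one.

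The supported conclusion is that serotonin 2A receptor immunoreactivity occurs in cell bodies and proximal processes of the rat ventral tegmental area, predominantly in its rostral half, consistently across six animals. Counts per unit area at matched atlas levels would put a number on that gradient. Because the sections are permeabilised, the signal includes intracellular as well as surface receptor, and identifying the cells as dopaminergic or GABAergic would require co-labelling. The anatomical interpretation stands as planned.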